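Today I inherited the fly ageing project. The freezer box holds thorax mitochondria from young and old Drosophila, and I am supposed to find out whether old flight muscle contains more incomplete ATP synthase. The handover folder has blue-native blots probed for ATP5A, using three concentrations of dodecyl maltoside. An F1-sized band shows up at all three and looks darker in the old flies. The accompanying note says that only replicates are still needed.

First I need to move this assay to high-resolution clear-native PAGE, with no Coomassie anywhere. G-250 can knock F1 off Fo by itself, and every lane of that detergent series contained it. Enzyme from old flies might simply be more sensitive to the dye, in which case further replicates would repeat the bias.

I'll settle on one detergent-to-protein ratio for both ages and load 5–10 µg with glycerol and Ponceau S. For charge, I'll put 0.05% sodium deoxycholate plus 0.02% dodecyl maltoside in the cathode buffer. The 3–12% gels go in the cold room, and I must stop them while the front is still there. My readout will be the holoenzyme's share of each lane's ATP5A, which is only semi-quantitative.

Could I salvage the earlier numbers? I don't see how, since the artefact is known only qualitatively and has no accepted correction factor. I can test for it by running one old-fly extract both ways. If free F1 survives without dye and young controls show almost none, I'll take the age effect seriously.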